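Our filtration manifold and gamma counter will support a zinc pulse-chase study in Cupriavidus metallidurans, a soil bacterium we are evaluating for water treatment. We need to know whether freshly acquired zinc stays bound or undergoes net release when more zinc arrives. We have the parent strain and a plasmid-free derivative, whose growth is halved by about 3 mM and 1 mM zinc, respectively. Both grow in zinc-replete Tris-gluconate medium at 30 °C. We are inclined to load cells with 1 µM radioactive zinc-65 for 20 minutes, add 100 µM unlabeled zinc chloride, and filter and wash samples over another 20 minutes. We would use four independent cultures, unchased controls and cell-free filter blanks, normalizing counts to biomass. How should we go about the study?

A hundredfold jump in zinc could make cells lose label through injury, so the dose is the first thing to weigh. Your 100 µM chase is a thirtieth of the concentration that halves growth in the parent and a tenth of that for the derivative. With only 20 minutes of exposure, leakage from damaged cells is unlikely in either strain.

The next question is whether falling counts would mean what you need them to mean. The chase dilutes the external label about a hundredfold, so even if total uptake rises tenfold, radioactive uptake drops to about a tenth of its previous rate. Any continuing entry would hide release and could not create it. A fall below the count at the moment of the chase therefore means that more labeled zinc left than entered. Total cellular zinc could be rising at the same time, but you are asking about the freshly acquired pool, which is exactly what the isotope follows.

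Growth could lower counts per unit biomass without any release. However, this organism takes hours to double in minimal medium, and even a three-hour doubling time adds only about 8 percent in 20 minutes. Your biomass measurements let you account for that, while the unchased cultures show what the label does when left alone.

That leaves zinc stuck to surfaces. Your blanks cover binding to the filters, but cell envelopes also carry phosphate and carboxyl groups that hold zinc loosely. Unlabeled zinc could displace this label and resemble export. A brief chelating wash removes most of it from chased and unchased samples alike, so this depends only on your choice of wash buffer.

Go ahead with the concentrations, timing, four cultures and controls you propose, using a quick, ice-cold wash containing EDTA for every sample. I am fairly confident that comparing each chased time course with its starting count and its unchased partner will tell you whether the newly acquired zinc is retained or released.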